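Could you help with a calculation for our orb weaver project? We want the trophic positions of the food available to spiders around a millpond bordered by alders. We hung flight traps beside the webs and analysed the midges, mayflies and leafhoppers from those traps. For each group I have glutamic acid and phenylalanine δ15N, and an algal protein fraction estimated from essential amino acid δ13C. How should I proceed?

Most people would start with the standard amino acid equation for trophic position (TP), and that is the right choice here.

It needs changing when the tissue comes from a spider. Spiders seem to widen the gap between glutamic acid (Glx) and phenylalanine (Phe) by only about 1.9‰ instead of 7.6‰, which leaves them about 0.75 too low unless their step is counted separately. Your samples are insects from traps, so that step has not happened.

Use each group's algal fraction, f, to set its producer baseline, counting any protein derived from alder litter as terrestrial:

β = 3.4f − 8.4(1 − f)

Then calculate:

TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64

Carry the errors in f, the measurements and the constants through to your estimates. If some midges or mayflies come out above 2, don't adjust β to pull them down. Omnivory and feeding on microbes add real steps, and those belong in your description of the available food.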